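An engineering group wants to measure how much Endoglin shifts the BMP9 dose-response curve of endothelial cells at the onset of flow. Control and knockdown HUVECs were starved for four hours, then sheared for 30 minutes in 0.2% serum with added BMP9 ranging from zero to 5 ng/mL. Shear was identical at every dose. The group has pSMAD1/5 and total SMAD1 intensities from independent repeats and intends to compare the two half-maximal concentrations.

Fit a separate dose-response curve to each cell group, just as intended. The reason follows from how the bands arise.

At fixed shear and time, a simple approximation is

S = B + A × L/(K + L),

where S is normalized signal, B is baseline, A is amplitude, L is ligand concentration and K is the half-maximal concentration. A co-receptor that improves capture lowers K. If amplitudes are equal, the knockdown response relative to control, after subtracting baseline, is

R = (K_control + L)/(K_knockdown + L).

When L is small, R approaches K_control/K_knockdown. When L is large, R approaches one. A lone measurement in low serum can therefore show a defect that vanishes at blood concentrations. This is why questions about physiological need call for unstarved cells in 20% serum, sampled acutely and after a day.

This group, however, is measuring sensitivity, with doses reaching into the circulating range. No scarce-ligand condition is standing in for blood. Low serum is the right background, because

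L = added BMP9 + serum fraction × BMP9 in undiluted serum.

At 0.2%, serum contributes about 1–30 pg/mL. At 20%, it would contribute 100–3,000 pg/mL, already beyond ALK1's midpoint near 50 pg/mL, hiding much of the curve.

The usual procedure follows.

1. Verify knockdown and divide pSMAD1/5 by total SMAD1.
2. Estimate the serum lot's contribution and add it to each dose, or report concentrations explicitly as added BMP9.
3. Fit B, A and K for each group in each repeat.
4. Inspect residuals and confirm that both curves reach a plateau.
5. Average log(K_knockdown/K_control) across repeats, then convert the mean and confidence limits back to ratios.
6. Report amplitude changes separately.

A ratio reliably above one means that Endoglin increases BMP9 sensitivity during acute flow in these cultures. The model makes no prediction about cells adapted to prolonged flow.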